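Crystallographic refinement is meant to establish which atoms sit where in a protein. If a manganese site is modeled as zinc, however, the fit can compensate by reporting the site as only partly filled, and still look convincing.

Livestock breeders validate DNA-based predictions through their genetic correlation with real traits. The predictions contain noise, probably from pedigree and genotype errors, and fixing that noise at zero should shrink the correlation. In each field, an adjustable quantity pays for an untested choice.

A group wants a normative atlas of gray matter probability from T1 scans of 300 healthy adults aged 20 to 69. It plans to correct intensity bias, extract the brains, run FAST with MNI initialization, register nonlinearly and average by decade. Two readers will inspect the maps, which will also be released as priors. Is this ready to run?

One outside expectation enters every fit, so any compensation will tend to repeat across participants.

| Case | Supplied | What gives way |
|---|---|---|
| Protein | Metal identity | Site occupancy |
| Livestock | Zero noise | Correlation |
| Brain | MNI starting priors | Tissue fractions |

A starting point seems gentler than a fixed value, but FAST does not fully escape it. The apparent result, which the analogies cannot predict, is excess white matter and too little gray. The atlas could understate normal gray matter while looking clean to both readers.

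The plan needs changing, because MNI initialization biases segmentations and their average retains part of that bias. Run the first pass in native space without priors. Warp the partial volume maps to each decade's template and average each tissue separately. Then resegment with these age-matched priors, supplied through `-A` and `-a` and kept in the final classification with `-P`.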